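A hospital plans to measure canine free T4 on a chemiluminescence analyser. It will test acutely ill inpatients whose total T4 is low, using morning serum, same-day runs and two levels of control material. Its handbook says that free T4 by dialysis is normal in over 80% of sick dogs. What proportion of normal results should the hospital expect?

The quoted percentage is being carried to both a narrower population and a different instrument. A proportion depends on who was counted and how they were measured, and excluding those who nearly always test normal lowers it. Here the excluded animals are dogs with normal total T4. The handbook may therefore be optimistic, and staff could mistake unexpected low results for thyroid failure. The change of instrument could push either way.

No single figure is justified. Even with dialysis, 41% to 97% of sick euthyroid dogs with low total T4 have normal free T4. Experience differs among laboratories and measurement conditions, for reasons still unsettled, and the range may not transfer to this analyser.

The hospital should obtain its own figure for dogs with low total T4. In a pilot, it should test the same aliquot by both methods and report classification agreement alongside Bland-Altman limits, since negligible average bias can hide disagreement over individual dogs. Neither method should be presumed superior, and a low result on either does not establish hypothyroidism during illness. Thyroid status should be checked by retesting after recovery, two to four weeks after discharge.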